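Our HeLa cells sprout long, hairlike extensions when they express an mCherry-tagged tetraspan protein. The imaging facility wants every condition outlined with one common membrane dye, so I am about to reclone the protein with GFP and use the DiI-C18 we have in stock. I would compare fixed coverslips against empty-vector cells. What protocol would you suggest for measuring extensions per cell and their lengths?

Keep the mCherry fusion and order NBD-C6-sphingomyelin, which emits in the green. DiI may leave thin induced tubules partly or wholly dark, penalizing the very cells that make them. The sphingomyelin probe tends to fill them further. For your control, put mCherry on a non-tubulating surface membrane protein.

Begin by recording mCherry counts and lengths in both conditions before and after fixation. A drop in either means you should measure living cells. Comparing two channels in fixed cells cannot reveal this loss, since a destroyed tubule vanishes from both.

If fixation passes, use 4% paraformaldehyde for 30–60 minutes, then 5 µM probe in PBS for 1–3 hours at room temperature. Rinse gently without detergent.

Support for this dye choice is qualitative and rests on a single protein, so check it on yours. Trace the channels independently, and divide the dye count by the mCherry count. For matched tubules, especially the longest, divide dye length by mCherry length. If either ratio falls short of one by more than your retracing error, trace mCherry instead.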